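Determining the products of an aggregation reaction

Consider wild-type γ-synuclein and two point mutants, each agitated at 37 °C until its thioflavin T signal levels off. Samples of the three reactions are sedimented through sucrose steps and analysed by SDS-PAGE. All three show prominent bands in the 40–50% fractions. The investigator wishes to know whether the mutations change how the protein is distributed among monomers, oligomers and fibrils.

It is customary to score the deepest bands as fibrils, but dense oligomers can sediment to the same position. Variants with quite different products may consequently look alike. Such oligomers can be distinguished because they remain soluble during a short spin without sucrose.

Each reaction is therefore resuspended without sonication, sampled for total protein, and centrifuged in reaction buffer (100,000g, 30 minutes). Dividing the supernatant concentration by the total gives s. The supernatant is promptly fractionated on 10–50% sucrose (113,000g, 4 hours), with fresh monomer, preformed fibrils and unspun reaction in parallel tubes. The monomer zone's share of recovered protein, corrected for volume, is m. Everything deeper counts as oligomer.

The fibril, monomer and oligomer percentages are respectively 100(1 − s), 100sm and 100s(1 − m).

Recovery must be checked independently. Negative-stain microscopy should find fibrils in the pellet and none at the bottom of the supernatant gradient. Dense oligomers are documented chiefly for a single variant, and close relatives can behave differently, so each mutant needs its own measurement and no fixed correction applies.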